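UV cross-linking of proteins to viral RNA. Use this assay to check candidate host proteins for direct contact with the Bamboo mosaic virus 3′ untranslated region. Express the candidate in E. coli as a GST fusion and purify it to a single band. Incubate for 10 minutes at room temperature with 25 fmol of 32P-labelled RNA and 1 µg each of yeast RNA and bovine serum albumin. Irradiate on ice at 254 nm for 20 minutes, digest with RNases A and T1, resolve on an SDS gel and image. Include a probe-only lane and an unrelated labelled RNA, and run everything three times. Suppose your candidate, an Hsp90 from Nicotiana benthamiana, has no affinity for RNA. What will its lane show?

Twenty minutes at 254 nm is a substantial exposure, which raises the question of whether a protein with no affinity could be labelled through chance encounters. However, UV forms essentially zero-length cross-links. An excited base must already be touching an amino acid, and the excitation is so brief and the reaction so inefficient that passing collisions contribute very little. Weak, indiscriminate sticking is also suppressed. Assuming a probe of 100 to 200 nucleotides, 25 fmol is roughly 1 ng, so yeast RNA is in about a thousandfold excess, while albumin supplies competing protein surface. The GST tag has no appreciable RNA affinity of its own.

The lane will therefore show no radioactive band above background at the position of GST-Hsp90, roughly 105 to 110 kDa, even though staining would reveal the protein there. The RNases reduce unattached probe to small fragments that run at or beyond the dye front. In all three repeats, the lane should resemble the probe-only and unrelated-RNA lanes.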